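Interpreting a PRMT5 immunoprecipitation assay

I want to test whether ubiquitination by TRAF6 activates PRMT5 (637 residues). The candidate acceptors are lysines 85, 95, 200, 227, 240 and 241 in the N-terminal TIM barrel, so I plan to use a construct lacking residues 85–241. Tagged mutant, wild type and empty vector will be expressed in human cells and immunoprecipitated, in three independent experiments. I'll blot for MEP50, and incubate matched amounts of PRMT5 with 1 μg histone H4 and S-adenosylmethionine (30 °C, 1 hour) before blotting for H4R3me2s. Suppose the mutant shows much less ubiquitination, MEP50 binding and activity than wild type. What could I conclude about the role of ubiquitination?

Let's ask what the H4R3me2s band responds to. It reports active enzyme on the beads, and efficient histone methylation requires folded PRMT5 assembled with MEP50, which helps present the substrate. MEP50 binds the N-terminal TIM barrel, and that barrel also makes contacts that hold the PRMT5 tetramer together.

Now look at what we remove. Residues 85–241 are 157 amino acids, about a quarter of the protein and over half of the barrel. A barrel is a closed ring of strands, so the remainder is very unlikely to fold normally. Matching PRMT5 amounts does not match folded enzyme, and empty vector only tells us the background.

Suppose ubiquitination had no role at all. We would still lose MEP50 because its binding surface is wrecked, and lose activity along with it. We could also lose ubiquitin signal because the lysines are gone, TRAF6 no longer docks, or ubiquitinated partners no longer co-precipitate. That is exactly the proposed result.

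So we could conclude that this region is needed for a functional PRMT5–MEP50 complex, but nothing about whether ubiquitination activates it. We should instead use full-length PRMT5 with lysine-to-arginine substitutions, singly and combined, check folding and assembly, and measure ubiquitination after denaturing lysis. We should also leave the sequence intact, comparing active with ligase-dead TRAF6 and treating isolated wild-type complex with a deubiquitinase. If TRAF6 raises wild-type activity, removing ubiquitin reverses that, and a well-folded arginine mutant fails to respond, we have evidence for activation.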